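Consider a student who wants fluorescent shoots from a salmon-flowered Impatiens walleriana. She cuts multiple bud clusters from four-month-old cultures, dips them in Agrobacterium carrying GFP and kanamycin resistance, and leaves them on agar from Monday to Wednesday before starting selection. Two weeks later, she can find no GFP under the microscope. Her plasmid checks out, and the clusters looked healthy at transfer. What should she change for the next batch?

She should change the transfer day. Two or three days with Agrobacterium serves many plants, but these clusters give little or nothing that soon. They need six or seven days, after which you can hope for expression in roughly a third. We do not know why.

Now, you will object that the bacteria would smother the tissue in a week. That is why she must also give up the agar. Nearly dry filter paper holds them back for as long as ten days, and she should use the time it buys her.

After a 30-minute immersion, she pipettes off the suspension. She puts ten clusters in a 100 mm dish, on paper dampened with only about 40 µL of inoculation medium. They stay in darkness at 24°C for six days while she watches for drying and overgrowth. Then they go straight onto bud multiplication medium with 50 mg/L kanamycin and 250 mg/L carbenicillin.

The evidence for this timing is thin, so she should check three, five, six, seven and nine days in her cultivar. Do not assume it suits other species.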